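How can a tissue be signalling while its standard reporter stays quiet? I've been reading about the late chick tailbud, where retinoic acid is active but its usual target gene, RARβ, hardly stains. Another target shows the activity, possibly because different receptors read it. An indicator with needs of its own hides whatever doesn't meet them.

Now to my own work.

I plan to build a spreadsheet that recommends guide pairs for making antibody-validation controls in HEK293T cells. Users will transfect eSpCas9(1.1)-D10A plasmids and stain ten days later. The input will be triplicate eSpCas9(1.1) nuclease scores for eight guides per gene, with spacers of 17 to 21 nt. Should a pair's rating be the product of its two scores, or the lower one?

Both formulas inherit an indicator with its own needs, and both turn a false negative into a veto. Nuclease cutting is my RARβ: it requires the RuvC domain, which D10A does without. That may be why a poor nuclease guide can belong to an excellent pair, or perhaps its partner compensates. Either way, my sheet could bury the best combination. And since partners may matter, another single-guide indicator won't fix it.

I need measured pair scores, with no filtering on nuclease activity or length. I'll test opposite-strand, PAM-out pairs within about 100 bp with the nickase itself, in three independent replicates alongside single-guide and non-targeting controls. Each rating will be (day-10 knockout fraction − background) / day-3 transfected fraction, with replicate variation deciding what counts as a tie.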